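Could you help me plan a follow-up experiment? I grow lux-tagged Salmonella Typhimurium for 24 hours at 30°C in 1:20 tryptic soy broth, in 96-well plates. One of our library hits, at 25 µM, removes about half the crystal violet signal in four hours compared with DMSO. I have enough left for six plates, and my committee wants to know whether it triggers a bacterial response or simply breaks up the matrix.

Established biofilms can stay responsive at preservative azide doses, so silencing yours will probably take about 6% (w/v) sodium azide for 2 hours. Evidence for that number is limited. Spend your first plate on 0.5–10%, reading luminescence every 15 minutes, and take the lowest dose that maintains background. Pretreat, then run hit and DMSO with azide kept on or washed away. Confirm that azide alone spares biomass. Dispersal that returns only after washout points to a cellular response. Weigh this potentially lethal salt in a hood, and rinse it out before adding acid.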